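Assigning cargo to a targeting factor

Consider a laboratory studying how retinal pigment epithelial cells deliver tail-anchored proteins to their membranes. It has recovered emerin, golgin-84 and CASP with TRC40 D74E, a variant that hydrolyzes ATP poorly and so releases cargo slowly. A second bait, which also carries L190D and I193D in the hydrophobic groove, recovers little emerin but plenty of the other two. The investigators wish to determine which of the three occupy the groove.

The essential step is to test the opposite charge, using D74E/L190K/I193K, before declaring any interaction independent of the groove. Aspartates make the groove less hydrophobic, but they also make it negative, and it may then suit a different set of segments. Rejecting everything that still binds can therefore reject true cargo.

The segments themselves indicate where to expect this. Golgin-84 and CASP each have a histidine near the center of the membrane span, a feature that predicts retention by the aspartate bait. The availability of other targeting pathways has no such predictive value. Mean Kyte–Doolittle hydropathy is assessed separately, with values from roughly 2.05 upward tending to favor capture by the trap.

In practice, cells receive empty vector, wild-type TRC40, D74E or one of the two triple mutants. Complexes are immunoprecipitated from high-speed ultracentrifuge supernatants, with neither detergent nor crosslinker present. Each cargo signal is divided by its bait signal and expressed relative to D74E. Increases count as much as decreases, and mass spectrometric differences are verified on blots.

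Three patterns can be distinguished. Release by aspartates, typical of emerin, supports ordinary occupancy of the groove. Tolerance of aspartates with release by lysines, characteristic of golgin-84, suggests occupancy that depends on charge. Tolerance of both, characteristic of CASP, suggests some other association, possibly a chaperone function. Two proteins that look alike with one mutant may thus differ with the other.

Immunofluorescence provides a cellular check. Trapped cargo appears diffuse, washes out after digitonin treatment if it is cytosolic, and should regain its location when a mutant releases it. Need for the pathway is established separately, by measuring abundance after joint depletion of TRC40 and WRB. Trapped cargo that remains abundant probably has a backup route, while untrapped proteins that decline may be indirectly affected or have little precursor.

The electrostatic model is provisional, being based on a few related golgins in cells overexpressing the bait. Mutating the histidine tests it directly. Even firm co-purification does not demonstrate that a complex is a targeting intermediate.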